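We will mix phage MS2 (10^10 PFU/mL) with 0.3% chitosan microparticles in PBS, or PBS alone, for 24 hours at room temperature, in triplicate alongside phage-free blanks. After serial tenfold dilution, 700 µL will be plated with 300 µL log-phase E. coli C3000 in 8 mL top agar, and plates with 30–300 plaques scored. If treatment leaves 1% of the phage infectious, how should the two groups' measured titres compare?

A plaque registers one infectious unit that can spread through a growing lawn, so counts depend on the bacteria as well as the phage. Chitosan is antibacterial, and enough carryover could impair the lawn or intercept phage on the plate. The dilutions decide whether this matters. At 10^10 PFU/mL, plating 0.7 mL of the 10^-8 dilution gives about 70 plaques. With 1% survival, the same count appears at 10^-6. Chitosan starts at 3 mg/mL, so that plate receives about 2 ng in 9 mL. Antibacterial effects generally need micrograms per millilitre or more, at least several thousand times this concentration. If chitosan did nothing to the phage, both groups would be scored at 10^-8, with even less carryover, and their titres would match.

Adsorption could also lower counts, because several viable phage on one particle give only one plaque, and settled particles can escape sampling. However, chitosan carries little charge at the pH of PBS, and 3 mg/mL of roughly micron-sized particles would provide on the order of 10^9 particles per mL, against 10^8 surviving phage. Larger particles would make sharing more likely, but substantial undercounting would also require most survivors to stay bound through a millionfold dilution. The suspension should be mixed before sampling, and the result described as loss of recoverable infectivity.

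The treated titre should therefore be about 100-fold lower, roughly 10^8 versus 10^10 PFU/mL, assuming the PBS control holds its titre. That is a 2-log reduction, with about 70 plaques at 10^-6 and 10^-8 respectively, and intact, plaque-free lawns from the blanks.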